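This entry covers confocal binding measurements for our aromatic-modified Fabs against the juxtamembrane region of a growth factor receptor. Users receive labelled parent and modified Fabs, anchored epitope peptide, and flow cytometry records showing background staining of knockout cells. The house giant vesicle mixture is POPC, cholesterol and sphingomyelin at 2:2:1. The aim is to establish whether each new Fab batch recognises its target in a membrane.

The house mixture presents 40% cholesterol to an aromatic conjugate with no glycocalyx in between. Such membranes can capture Fab without epitope, even when knockout cells stay dark.

1. Prepare peptide-free vesicles spanning 0–5 mol% DSPE-PEG2000 to imitate the missing coat. The default is 38.8% POPC, 38.8% cholesterol, 19.4% sphingomyelin and 3% PEG-lipid.
2. Apply the stickiest conjugate at assay concentration, such as 250 nM for 15 minutes, because it sets the shielding required.
3. Record equatorial membrane-to-background ratios for 20 or more vesicles each. Adopt the minimum PEG giving parent-Fab background. Always do this calibration, since the default derives from a single Fab, and repeat it whenever lipids change.
4. Add epitope at 1:250 peptide to lipid in solvent before electroformation, so it enters the bilayer.
5. Compare both Fabs on coated blank, epitope and alanine-mutant vesicles. Signal confined to intact epitope demonstrates specificity, which should match receptor-positive and knockout cells.
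6. Run coated POPC vesicles with epitope as a positive control, because cholesterol-rich bilayers may hide the site from parent Fab.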